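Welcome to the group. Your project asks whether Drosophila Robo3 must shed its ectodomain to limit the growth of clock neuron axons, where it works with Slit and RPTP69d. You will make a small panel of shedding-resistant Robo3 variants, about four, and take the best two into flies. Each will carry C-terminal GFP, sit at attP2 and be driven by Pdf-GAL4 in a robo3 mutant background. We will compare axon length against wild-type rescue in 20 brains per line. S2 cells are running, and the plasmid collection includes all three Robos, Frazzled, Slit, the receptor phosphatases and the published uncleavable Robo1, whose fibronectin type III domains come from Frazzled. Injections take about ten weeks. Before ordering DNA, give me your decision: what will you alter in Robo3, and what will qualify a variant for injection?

The tempting move is to copy the Robo1 design and swap in Frazzled's fibronectin domains. Three such domains come to roughly 300 residues, whereas a sheddase typically cuts within a few tens of residues of the membrane. We would be replacing perhaps ten times more protein than necessary, so we should ask what else it does.

Slit binds the first immunoglobulin domain, which we would keep, and the shared tag, driver and landing site should not distinguish our lines. RPTP69d is harder to dismiss. Nothing we have here tells us where it contacts Robo3, and the swap could remove that surface. A receptor that lost its partner could give overlong axons, just as we predict for one that cannot be shed. Twenty brains would not separate those explanations, nor would two hundred. A few weeks in S2 cells could, before we spend ten on injections.

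Would point mutations be safer? They disturb less, but ADAM proteases tolerate many substitutions and depend heavily on stalk accessibility. We also have not mapped the Robo3 cut, so small changes may miss it. That argues for a graded panel, judged on retained function as well as cleavage. In particular, a variant stuck in the ER would release little ectodomain and look falsely resistant.

We will therefore make two different short deletions in the juxtamembrane stalk, one stalk replacement of equal length, and the Frazzled swap as a fallback. Using S2 versions with an extracellular tag, we will qualify a variant only if wild type sheds measurably and the variant releases much less per surface receptor, say fivefold. It must also retain near normal surface levels, Slit binding and co-immunoprecipitation with RPTP69d. We will inject the two least altered variants that pass. I am confident in those criteria, though much less sure which designs will meet them.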